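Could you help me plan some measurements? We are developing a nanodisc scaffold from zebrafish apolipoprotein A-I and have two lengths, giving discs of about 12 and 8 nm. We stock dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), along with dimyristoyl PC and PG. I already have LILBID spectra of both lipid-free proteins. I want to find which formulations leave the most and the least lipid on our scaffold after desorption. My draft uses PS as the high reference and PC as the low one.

Change your references first, because those two will probably tie. Extra charge or hydrogen bonding in the headgroup does not translate into extra lipid on the scaffold, possibly because the protein mainly touches tails. Expect all three dioleoyl lipids to be high, along with dimyristoyl PC. Your best low reference is dimyristoyl PG, at a little over half their level.

1. Assemble empty 12 nm discs with each of the five lipids. Make 8 nm discs with both dimyristoyl lipids too, expecting several fewer adducts. Small dimyristoyl PG discs should come lowest.

2. Run size exclusion on every batch and remake any that are heterogeneous. Poor assembly can give a low count that resembles weak binding. Scaffold trimers or tetramers in the spectra are a further warning.

3. Exchange into 50 mM ammonium acetate near pH 7 and acquire in negative-ion mode.

4. Increase the laser energy until scaffold monomers with resolved lipid adducts appear. Keep that setting throughout, and rerun your lipid-free proteins at it.

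5. Convert to a mass scale and measure full widths at half maximum. Calculate N = (width with lipids − width without lipids) / mass of one lipid. This describes spread. If you need a true mean, divide the centroid shift by the lipid mass and report it separately.

6. Compare the estimates with the resolved adduct peaks, and repeat with independent assemblies. Leave formulations within one or two lipids of each other unranked unless the repeats distinguish them.

7. If you later insert a membrane protein, test its activity in the chosen lipid, since headgroups can affect function and oligomerization.

The expected ranking rests on one instrument without error estimates, so your replicates must establish whether the zebrafish scaffold follows it. Your two PGs differ in both length and unsaturation, so you cannot credit either alone. Check afresh before extending the result to electrospray or positive ions.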